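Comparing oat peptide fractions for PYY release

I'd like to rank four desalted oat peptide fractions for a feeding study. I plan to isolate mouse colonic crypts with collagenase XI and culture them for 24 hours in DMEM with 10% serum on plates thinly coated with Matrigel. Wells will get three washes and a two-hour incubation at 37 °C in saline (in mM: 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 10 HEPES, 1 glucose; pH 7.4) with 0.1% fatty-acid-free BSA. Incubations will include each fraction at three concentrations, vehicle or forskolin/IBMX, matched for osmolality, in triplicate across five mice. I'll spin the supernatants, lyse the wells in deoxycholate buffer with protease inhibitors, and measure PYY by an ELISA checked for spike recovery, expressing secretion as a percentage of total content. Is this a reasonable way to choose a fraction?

Your readout assumes that the cells stay attached and intact from the first wash until lysis, so the saline deserves a close look. As written, it contains calcium but no magnesium. Brief magnesium-free incubations suit some robust cell lines, but day-old crypt fragments are fragile and hold on to thin Matrigel through integrins. These depend on magnesium, for which calcium substitutes poorly. Three washes and two hours at 37 °C could therefore loosen them.

That matters because cells detaching during incubation are spun out of the supernatant and never reach the well lysate. Their PYY disappears from the denominator, inflating percentage secretion, while any that rupture add to the numerator. Fractions differing in residual minerals or metal binding could affect this unequally, changing the ranking. Forskolin/IBMX could still give a convincing response, and spike recovery would reveal nothing about cell loss.

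The method also suits stimuli that reach colonic cells chemically unchanged, such as fatty acids produced there by fermentation. Swallowed oat peptides first meet gastric, pancreatic and brush-border enzymes, and much of the material is absorbed upstream. Your winner may therefore behave differently when fed. That limits prediction, but testing it is the purpose of the feeding study, and it does not invalidate a preliminary screen for direct activity.

Other concerns seem adequately covered. Desalting and osmolality matching limit nonspecific stimulation, and spike recovery addresses interference with the ELISA. Low glucose keeps background stimulation modest, while the washes remove most serum. Variable L-cell numbers are handled by normalizing to content, provided that content is recovered. Cleavage to PYY(3–36) should matter little with an assay for total PYY.

I would make one change before running the screen: add about 1.2 mM MgCl₂ to the wash and incubation saline. I cannot say how much detachment you would otherwise see, but I am moderately confident that the risk to the ranking is real. With magnesium included, this is a reasonable way to choose a candidate.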